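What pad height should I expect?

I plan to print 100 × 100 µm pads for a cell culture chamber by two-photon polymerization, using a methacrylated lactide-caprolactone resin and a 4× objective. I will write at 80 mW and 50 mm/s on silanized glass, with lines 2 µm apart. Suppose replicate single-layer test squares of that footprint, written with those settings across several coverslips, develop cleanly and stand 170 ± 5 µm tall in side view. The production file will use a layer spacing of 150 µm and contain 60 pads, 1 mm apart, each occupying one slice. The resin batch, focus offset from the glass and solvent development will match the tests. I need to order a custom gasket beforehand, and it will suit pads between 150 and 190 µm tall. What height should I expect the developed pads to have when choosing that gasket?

Your test squares are already the same structure as your production pads, since each is a single slice with the same footprint, power, speed and line spacing. That makes their measured height the best guide you have.

The number that might mislead is the 150 µm layer spacing. It tells the printer how far to move between successive slices, but it does not set how thick a slice cures. With a low numerical aperture objective such as a 4×, the focus is strongly elongated along the beam, so one pass can solidify a tall column of resin. Since each pad occupies only one slice, there is no second layer to add height, and nothing trims the first to 150 µm.

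Part of that focal volume may lie within the glass, so the height left standing depends on where you focus. You are keeping the same offset, however, and the agreement across several coverslips suggests that you can reproduce it. During development, uncured resin washes away, and the remaining network can swell in the solvent and shrink as it leaves. Those changes are already included in your 170 µm, because you measured developed squares and will use the same resin batch and development. Their clean survival also argues against collapse or poor adhesion.

Printing 60 pads could matter if neighbors shared exposure, heat or reactive species. At 1 mm apart, though, the gaps are many times the pad width, and two-photon curing is confined to the region near the focus. I would not expect one pad to affect the next appreciably. Any overlap between the lines within a pad was already present in the tests.

You should expect pads about 170 µm tall, with scatter similar to the 5 µm you measured. That puts them in the middle of the gasket's range, with 20 µm to spare on either side. I am confident in that estimate, so go ahead and order the gasket.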